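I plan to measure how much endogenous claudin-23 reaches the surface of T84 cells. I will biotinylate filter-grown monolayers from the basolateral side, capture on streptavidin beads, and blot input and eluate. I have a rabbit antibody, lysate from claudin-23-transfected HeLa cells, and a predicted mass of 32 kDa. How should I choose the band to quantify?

**Best answer:** Notice that your reference comes from a different setting than your sample. Turn such a reference into a pass mark, and you reject the real cases that behave differently in their own surroundings. In drug discovery, the program FTMap scores protein pockets by how many clusters of simulated probes they attract. Its cutoff from soluble proteins misses many real pockets in membrane receptors, probably in part because other sites draw the probes away.

For you, the borrowed pass mark would be alignment with the HeLa band. Applying it could make you dismiss the true signal in both input and eluate, and abandon a workable assay.

The position is something you have to know or measure. Although transfected claudin-23 runs at 32 kDa, expect the T84 protein near 130 kDa, probably as an SDS-resistant assembly. That figure has narrow support, and may vary with sample handling. Use the HeLa lane only to show antibody recognition. Transfer and image the full 15 to 250 kDa range, and take a non-silencing control and two separate knockdowns through the same capture and elution, at matched confluence. Quantify the bands that depletion reduces, whatever their size.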